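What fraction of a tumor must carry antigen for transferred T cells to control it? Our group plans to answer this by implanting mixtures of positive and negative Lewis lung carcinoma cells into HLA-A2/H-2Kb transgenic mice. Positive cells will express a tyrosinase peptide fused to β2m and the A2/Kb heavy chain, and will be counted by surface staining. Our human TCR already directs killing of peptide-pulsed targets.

Tumor-control data arise from encounters between T cells and targets they recognize. If a fraction f of cells stains positive, and a fraction r of those is recognizable, the effective target fraction is f × r.

Reading a threshold from staining assumes that r is near one. Yet an A2/Kb fusion with mouse β2m and Y84A or a disulfide trap can have r near zero. Every mixture would then escape, whatever f was.

It follows that recognition must be secured first. Link the human β2m leader, peptide, a cysteine-free 15-residue glycine-serine spacer, mature human β2m, a 20-residue glycine-serine spacer and anchored A2/Kb retaining Y84 and carrying H74L (mature numbering). Which feature rescues recognition remains unsettled, and other epitopes may behave differently.

Therefore, verify killing and cytokine release with pure positive cells against an irrelevant-epitope version. Confirm that both grow like parental tumors, then mix them and plot tumor control against f. The threshold applies to this artificial display, which may exceed natural antigen levels.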